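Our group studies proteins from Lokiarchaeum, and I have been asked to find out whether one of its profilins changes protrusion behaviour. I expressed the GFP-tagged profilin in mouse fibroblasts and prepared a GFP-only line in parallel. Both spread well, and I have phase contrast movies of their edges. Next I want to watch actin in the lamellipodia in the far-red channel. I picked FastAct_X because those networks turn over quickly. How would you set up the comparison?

Your reason for picking that probe holds. It would break down if you were staining living Lokiarchaeum, where the dye must enter an archaeal cell and bind a divergent actin, and where advantages seen in eukaryotes are a poor guide. In your experiment only the profilin is archaeal. The filaments are mouse actin inside mouse cells, so go ahead with FastAct_X.

Plate both lines at equal density on the same kind of glass-bottomed dish. Follow the manufacturer's mammalian protocol, with a short dilution series to find the least dye that outlines the leading edge. Then keep the dose, incubation and illumination identical for both lines, and image at 37 °C every few seconds.

Draw kymographs perpendicular to the edge and calculate protrusion speed as distance advanced divided by time. Note each cell's GFP intensity, since any effect may depend on expression level, and repeat on independent days. Your existing phase contrast movies provide the routine check that labelling has left edge movement intact in each line.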